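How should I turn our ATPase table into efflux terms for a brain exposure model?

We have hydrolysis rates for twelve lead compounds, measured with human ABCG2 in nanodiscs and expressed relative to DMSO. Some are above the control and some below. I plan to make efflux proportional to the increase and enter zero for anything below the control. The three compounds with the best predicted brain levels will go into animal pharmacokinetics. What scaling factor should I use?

No scaling factor will work, and the zeros are the greatest danger. They could put well-transported compounds at the top of your shortlist.

Your rule would assign zero efflux to topotecan, an established ABCG2 substrate. It raises hydrolysis in liposomes but reduces it in MSP1D1 nanodiscs, where drug-free turnover is much higher. The smaller estrone-3-sulfate raises it in both, so this is not a matter of reaching a maximum rate.

The change from control is approximately f × (v_loaded − v_empty), where f is the drug-bound fraction of cycling pumps. Its sign tells you only which cycle is quicker. Cargo that slows the pump's closure, as topotecan probably does, can give a negative value while still being exported.

I would build the inputs this way.

1. Replace every zero with "undetermined."
2. Rerun the leads on a single preparation alongside DMSO, estrone-3-sulfate, topotecan and a blocker such as Ko143. Sensible initial conditions are 50 µM substrate, 2 mM ATP and 10 mM MgCl₂ at 37 °C.
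3. Collect concentration curves and verify their directions after a separate reconstitution.
4. Repeat in proteoliposomes, keeping absolute rates beside the percentages. A lead that switches to stimulation is a strong candidate for efflux.
5. Measure each lead's transport directly, for example by LC-MS of vesicle uptake with and without ATP and Ko143, or by bidirectional flux across ABCG2-expressing and parental monolayers. Displacing a labeled probe is insufficient, because blockers do that too.
6. Derive the model's efflux terms from those transport measurements, then choose your three. ABCG2 can spend around twenty ATP per molecule moved, so even positive ATPase responses are poor estimates of flux.

Do not substitute a molecular weight correction. The size explanation rests on very few compounds, and only measurement will show which of your leads behave this way.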